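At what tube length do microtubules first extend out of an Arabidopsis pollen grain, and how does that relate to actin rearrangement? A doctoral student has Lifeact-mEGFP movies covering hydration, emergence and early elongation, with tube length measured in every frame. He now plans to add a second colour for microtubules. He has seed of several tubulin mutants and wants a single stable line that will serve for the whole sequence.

A filament appears in a movie only if it exists and the reporter marks it. Roughly, the visible array at any stage equals the true array multiplied by the fraction detectable at that stage. A change on screen can thus be read as biology only if detection holds up throughout.

Tagged tubulins break this condition. They remain largely diffuse in grains, including pollen isoforms driven by native promoters in their respective mutants. Yet mScarlet-TUB4 and mScarlet-TUB9 do label tubes, so the onset of labelling could be mistaken for the arrival of microtubules. The reason for the difference is unknown. EB1 fusions cannot fill the gap, since they remain cytoplasmic or enter the vegetative nucleus.

First, then, choose a label that works on both sides of germination. Put mCherry at the N-terminus of the MAP4 microtubule-binding domain, drive it with LAT52 in a binary vector, and transform wild-type plants. Establish the domain's provenance beforehand, since the usual one is mammalian and the pollen version was described as coming from Arabidopsis.

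Second, secure detection without altering the true array. Take a moderately fluorescent line with filaments in grains and tubes, breed it to homozygosity, and bring in Lifeact-mEGFP.

Third, test those assumptions independently, because support is qualitative and other groups' results are mixed. Stain wild-type grains and tubes for β-tubulin, and drop reporter lines that look more bundled. Confirm that 1.5 μM oryzalin removes the filaments in about 15 minutes. Require normal germination, elongation and fertility too, remembering that tubes grow almost normally without microtubules.

Fourth, record the entire transition. Image dry pollen in a humid dish, add germination medium containing 0.5% agarose, and watch the central cage form. Measure tube length in the first frame where filaments cross the tube base, expecting roughly 6 to 7 μm. Because filaments were already visible in the grain, that crossing can reasonably be read as entry.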